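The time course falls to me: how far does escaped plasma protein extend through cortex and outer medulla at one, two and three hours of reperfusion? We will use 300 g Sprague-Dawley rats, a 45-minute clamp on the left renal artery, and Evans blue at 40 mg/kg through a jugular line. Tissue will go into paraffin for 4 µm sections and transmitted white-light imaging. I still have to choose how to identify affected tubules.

The kidneys should look dramatic on the bench, but my measurement comes from something thousands of times thinner, after alcohols and clearing agent. I can't assume a stain stays readable through that change. Too short a light path could hide it, and so could extraction. I have no test of either.

What is known for this preparation, if only qualitatively, is that dye in vessels stays visible while dye that has left them may not, even at 50 mg/kg. Our lower dose will hardly do better, and leaving off the hematoxylin doesn't rescue it. If I counted blue tubules, I could draw a flat line near zero through three hours of extensive leakage.

Affected tubules will therefore be defined by albumin immunostaining. The dye, injected five minutes before unclamping, gets two other jobs: showing overall leak in photographs of the halved kidney, and marking newly arrived blood in an unstained serial section. For the map I'll quench peroxidase and try anti-albumin at 1:1000 overnight in the cold, secondary at 1:400 for 50 minutes, DAB for five and hematoxylin for one. Injured tissue without primary, and with DAB alone, should reveal any brown due to heme. At each time I'll tally, by zone, the tubules with albumin in the lumen or spread through the cytoplasm, disregarding small uptake droplets.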